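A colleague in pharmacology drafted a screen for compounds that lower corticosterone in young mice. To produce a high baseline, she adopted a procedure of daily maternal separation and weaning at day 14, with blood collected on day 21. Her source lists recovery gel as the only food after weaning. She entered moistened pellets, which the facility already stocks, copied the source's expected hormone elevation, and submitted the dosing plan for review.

The screen may have no elevation to lower. Early-weaned pups eating moistened complete chow generally have weights and resting corticosterone close to those of normally reared pups. The rise is better supported on recovery gel alone, which can be low in protein and fat and lack vitamins. Assuming a smaller rise on pellets would not repair the plan, since there may be none.

Before dosing, she should pilot normally reared controls against separated pups on each food, with several litters per group. The diet evidence comes from C57BL/6J mice at day 21, so this also checks that it applies to her colony. She should plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it.

If she chooses gel, she must match the original formulation, amount and feeding window, and set humane endpoints for failure to grow. Her compounds would then be tested against combined separation and nutritional stress. If she wants adequately nourished animals, she should keep the pellets and consider screening stress reactivity.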